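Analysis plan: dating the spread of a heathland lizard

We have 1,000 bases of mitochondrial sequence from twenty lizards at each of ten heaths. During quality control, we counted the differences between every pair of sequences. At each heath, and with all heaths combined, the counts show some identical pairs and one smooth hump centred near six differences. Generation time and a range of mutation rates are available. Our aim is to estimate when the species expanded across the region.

The same single nonzero peak appears locally and in the pooled data. A passing spatial expansion fit can mislead when there are two such peaks and τ tracks only one, but here there is no second peak to overlook.

We will therefore fit Arlequin's standard spatial expansion model at each heath and, where it fits, accept τ and its bootstrap interval. Ages will be τ × g/(2μL), with g in years per generation, μ per site per generation and L equal to 1,000. We will report ranges across heaths and rates.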